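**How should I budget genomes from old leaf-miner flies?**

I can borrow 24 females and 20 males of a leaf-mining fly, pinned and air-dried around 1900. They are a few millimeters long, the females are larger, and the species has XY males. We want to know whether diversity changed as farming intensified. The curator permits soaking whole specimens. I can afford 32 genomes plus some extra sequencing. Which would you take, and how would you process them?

Most people would take all the females first, expecting more DNA. That may select your worst material. In tiny air-dried insects, preservation seems to outweigh mass, possibly because bigger bodies decay longer before drying out. A male weighing just a milligram can give a good genome at this age.

The evidence comes from Drosophila, is thin, and is not consistent between labs, so treat step 4 as a test for your species.

1. Take all 20 males and 12 females, unless you particularly need the X. Males provide one copy at half depth.
2. Point most of your reserve at the females. Assume one third to one half of them will be weak, along with a tenth of the males. That means 4 to 6 females plus 2 males.
3. Soak each intact fly in lysis buffer with proteinase K for two hours at 56°C, without shaking. Inserts should be around 50 bp, so order paired 50 bp reads.
4. Do a shallow run. Compare insert length, mapped fraction and duplication between sexes within each collection, and shift the allocation to match. Insert length is a better guide to eventual breadth than to depth.
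5. Sequence fully and flag genomes below 10× depth or 80% breadth. Buy more reads for those with unique molecules left. If any remain weak, call only the most frequent base at each site and count one allele, which usually keeps them usable.
6. Confirm sex from X depth divided by autosomal depth, about 1 for females and 0.5 for males. Recheck the sex difference on autosomes within collections, so that age and handling cannot mislead you.
7. Inspect variants found in only one genome. An A/T share clearly above that in modern flies of your species suggests deamination. In that case, drop these singletons from analyses sensitive to rare alleles.

Don't carry this ranking over to detached legs, much larger insects, or frozen, ethanol-preserved or rapidly dried specimens.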